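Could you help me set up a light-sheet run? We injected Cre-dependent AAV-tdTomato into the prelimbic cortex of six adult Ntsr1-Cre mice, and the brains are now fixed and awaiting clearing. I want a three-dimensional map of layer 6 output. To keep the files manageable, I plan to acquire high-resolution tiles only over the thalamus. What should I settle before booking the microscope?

Add tiles over the nucleus accumbens, or you could miss a major projection. Labs get mixed prefrontal results with Ntsr1-Cre. GN220 can label relatively few layer 5a neurons that densely innervate accumbens, leaving layer 6 empty. A line listed as GN209 can label mainly layer 6 corticothalamic neurons, plus scattered layer 5 cells. Whether founder line causes this is untested, so confirm yours and also inspect the tissue. Section the injection sites and locate the somata against calbindin, Ctip2 and FoxP2. Immunostain tdTomato and count labeled cells before interpreting a dark thalamus.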